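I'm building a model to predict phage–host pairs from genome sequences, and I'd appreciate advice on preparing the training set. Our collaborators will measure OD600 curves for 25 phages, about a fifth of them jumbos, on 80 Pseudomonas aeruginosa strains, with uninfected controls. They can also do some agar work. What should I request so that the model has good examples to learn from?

Above all, request 24-hour curves and use their whole length. A pipeline built on the conventional virulence index cuts off when the control turns stationary, before some P. aeruginosa jumbo phages lyse. Your model could then learn that those phages have almost no hosts, and a test set labeled the same way wouldn't expose the error.

Ask for readings every 15 minutes after 10 µL of purified phage (2 × 10⁸ PFU/mL) goes into 200 µL of growing culture (OD600 0.1). Compute total infected area over total control area for the same strain, and label ratios below 0.8 positive. That is a usable rule, though its accuracy is unproven. Store the time when the accumulating ratio first drops below 0.8 as a separate target, and flag curves that crash and recover.

Also request dilution spots from 10⁹ PFU/mL on 0.5% top agar, with 0.3% for jumbos to make plaques easier to see. Count single plaques as positive even when the liquid score is negative. Liquid-only hits might come from induced prophages or residual lysate components, so tag them as unconfirmed and keep them out of the negative class.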